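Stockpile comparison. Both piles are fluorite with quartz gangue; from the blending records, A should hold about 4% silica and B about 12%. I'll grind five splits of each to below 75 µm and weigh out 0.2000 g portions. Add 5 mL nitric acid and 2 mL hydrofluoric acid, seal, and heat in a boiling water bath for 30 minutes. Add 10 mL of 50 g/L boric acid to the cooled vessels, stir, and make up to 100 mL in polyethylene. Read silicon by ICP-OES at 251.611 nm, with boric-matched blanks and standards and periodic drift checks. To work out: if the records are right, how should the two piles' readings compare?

Let's start with what reaches the flask. Pile A supplies 8 mg of silica and pile B supplies 24 mg. Silica is 46.7% silicon, so in 100 mL we expect about 37 and 112 mg/L. Cooling before opening keeps that silicon in solution as fluorosilicate.

Could the water bath leave quartz undissolved? We have roughly 55 mmol of HF, assuming concentrated acid, and B's 0.4 mmol of silica consumes only 2.4 mmol. The acid therefore stays near 8 M in both digests, and it is hot and acting on fine powder, so we expect most or all of the quartz to dissolve. The coarsest grains might leave a little behind, but with similar grinding both piles would lose a similar fraction, preserving the ratio. To bring threefold down even to twofold, B's recovery would have to be a third lower than A's, and nothing here suggests that.

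Next we check the boric acid. Its 8 mmol binds at most about 32 mmol of fluoride, leaving roughly 0.2 M HF. If the sample path is glass or quartz, that will etch it and add a silicon background, which blanks containing only boric acid would miss. The addition would be nearly equal for both piles, though, and even an uncorrected 10 mg/L would only reduce the ratio to 2.6. We should use an HF-resistant sample path, or about 25 mL of the boric acid throughout, to protect the instrument and the absolute values.

If the records are right, we expect B to read about three times A, near 112 against 37 mg/L silicon, with the two sets of splits clearly separated.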